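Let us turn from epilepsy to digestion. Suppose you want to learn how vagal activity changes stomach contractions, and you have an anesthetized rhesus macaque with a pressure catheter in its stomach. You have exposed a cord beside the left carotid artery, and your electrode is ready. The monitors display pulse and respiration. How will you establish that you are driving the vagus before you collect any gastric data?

Most people would wrap that cord and turn up the current until the heart slows. But in this species, the sympathetic trunk commonly hugs the vagus, sometimes inside the same covering. You might be driving both, and more current will not fix that.

So begin with the microscope. Trace the trunk along about three centimeters and move it clear. Where the nerves are joined, carefully open their shared epineurium and separate them, sparing the fascicles. Only then apply your electrode.

Now watch the breathing, because even a good placement barely slows the heart. Use propofol and spontaneous respiration. Stimulate biphasically at 30 Hz and 100 µs per phase for a full thirty seconds, since nothing may happen for fifteen, and rest at least thirty seconds on each side. Work up from 0.2 mA until breathing repeatedly drops more than twenty percent below baseline.

What if the heart speeds up? Suspect captured sympathetic tissue, reposition, and see whether the effect goes away. That clue is only thinly documented, and its absence never proves purely vagal stimulation.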